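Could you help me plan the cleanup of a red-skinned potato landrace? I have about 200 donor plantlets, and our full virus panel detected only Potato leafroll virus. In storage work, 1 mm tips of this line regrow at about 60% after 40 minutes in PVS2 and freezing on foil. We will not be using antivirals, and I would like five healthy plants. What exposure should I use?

The usual approach is to freeze at an exposure that gives good regrowth, and its weakness is that infected cells near the meristem may survive as well. That matters for stubborn viruses such as Potato virus S or M, where freezing alone may require so much time in PVS2 that only a few percent of tips regrow.

Your panel found only leafroll virus, which is confined to the phloem. The meristem has no developed phloem, and ordinary freezing kills the differentiated tissue where this virus lives. Keep your 40 minutes, since a harsher treatment would waste plants.

1. Excise about 40 tips and preculture them as you normally do.
2. Apply PVS2, freeze on foil for an hour, and follow your established thawing and recovery routine. At your usual rate, expect roughly two dozen shoots.
3. Label each shoot as a separate line and test it by RT-qPCR after three months.
4. Retest the negatives after three months in the greenhouse, and keep five that pass both times.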